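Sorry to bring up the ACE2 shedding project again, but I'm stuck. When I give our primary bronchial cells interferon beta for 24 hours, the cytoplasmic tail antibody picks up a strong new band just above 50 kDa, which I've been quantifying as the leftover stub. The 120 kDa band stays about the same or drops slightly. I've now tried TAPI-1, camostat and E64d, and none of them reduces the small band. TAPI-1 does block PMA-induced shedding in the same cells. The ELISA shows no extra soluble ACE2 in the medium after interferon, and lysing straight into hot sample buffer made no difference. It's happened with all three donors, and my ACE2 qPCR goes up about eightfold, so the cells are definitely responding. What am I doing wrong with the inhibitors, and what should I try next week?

Your inhibitors are probably fine. That band is most likely dACE2 (also called short ACE2), an interferon-induced isoform of about 52 kDa made from an alternative first exon in intron 9. It lacks much of the N-terminus but keeps the tail, so your antibody sees it and new synthesis looks like cleavage. That explains the inhibitor resistance and unchanged soluble ACE2, and a true shedding stub should be much smaller, roughly 10 to 20 kDa.

Next week, run isoform-specific qPCR on your existing cDNA. Use one pair from the alternative exon (usually called 1c) into exon 10, and another within the early exons unique to full-length ACE2. I expect dACE2 to rise sharply while full-length barely moves. Check your current primers too, because any in the shared region count both.

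Then blot your lysates with an antibody whose epitope lies within roughly the first 350 residues, which should see only the 120 kDa band. If the results are ambiguous, siRNA against the shared region should remove both bands, whereas siRNA against early exons should spare the small one, showing that it does not come from the full-length protein. A band surviving both suggests cross-reactivity.

Meanwhile, quantify the two bands separately and measure shedding by ELISA. Bear in mind that dACE2 lacks carboxypeptidase activity and does not bind spike.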